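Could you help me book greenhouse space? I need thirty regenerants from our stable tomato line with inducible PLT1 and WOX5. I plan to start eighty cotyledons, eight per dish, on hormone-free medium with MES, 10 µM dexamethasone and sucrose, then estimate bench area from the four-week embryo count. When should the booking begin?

Your schedule assumes that blanket stimulation will deliver finished plants, but useful output often falls once a process is pushed past its optimum. In mass spectrometry imaging, an additive that boosts salicylate signal suppresses it in modest excess, probably partly by spoiling crystal formation.

Here, an impressive count would have you reserving empty benches. With dexamethasone throughout the medium, these tomato explants make abundant globular structures that develop no further. A small induced patch makes fewer embryos, but they can mature.

Switch to inducer-free plates, with an alginate bead loaded at 10 µM on top of each cotyledon, upper side up. Move cotyledonary embryos off the inducer and allow roughly eleven weeks from induction to shoots. Conversion rates aren't established, so book provisionally for after that, and confirm the area as plants root.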